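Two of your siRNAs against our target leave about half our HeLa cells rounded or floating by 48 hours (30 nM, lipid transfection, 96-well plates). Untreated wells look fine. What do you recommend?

I'd repeat at 1, 3 and 10 nM, since 30 nM is more than HeLa cells usually need and increases off-target toxicity. Untreated wells can't tell you whether the lipid, the sequences or loss of your target is responsible, so add lipid alone and a non-targeting siRNA at matching doses.

If those controls also round up, delivery is the problem. Try 0.1 to 0.3 µL of lipid per well, with cells 30 to 50% confluent in antibiotic-free medium, and change the medium after six hours. Avoid the outer wells, where evaporation adds stress.

If the controls are healthy, two independent sequences giving the same effect makes a real phenotype quite plausible. Measure mRNA at 24 hours, before cells are lost, and viability at 48. Toxicity that tracks knockdown suggests the cells need your target, whereas strong knockdown with healthy cells at a lower dose, or with another siRNA, suggests off-target effects. Rescue with an siRNA-resistant construct is the best confirmation, with pooled siRNAs or CRISPRi as alternatives.

Rounded cells may be arrested in mitosis, so add Hoechst without washing and look for condensed chromosomes versus fragmented nuclei. Collect the floating cells when harvesting, or you may underestimate knockdown.

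Use the lowest dose giving about 80% knockdown. If the death proves to be on-target, run your assay earlier, at 24 to 36 hours.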